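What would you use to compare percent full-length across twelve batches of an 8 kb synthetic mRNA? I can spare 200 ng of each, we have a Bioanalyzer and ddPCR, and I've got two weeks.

I'd use one-step duplex RT-ddPCR for 5′/3′ linkage, since 8 kb exceeds the Bioanalyzer RNA ladder's 6 kb top band. Partitioning the RNA keeps both ends together, whereas oligo(dT) or hexamer cDNA can make intact RNA this long look fragmented.

- Dilute 10 ng per batch to roughly 1,000 to 2,000 copies per well, using carrier and low-bind tubes, and run in triplicate.
- Report chance-corrected linked copies as a percentage of 5′ copies, which include prematurely terminated transcripts.

Either RT workflow can undercount, and results vary between labs, so validate on similarly long RNA of known integrity. Until then, treat it as a ranking. Also run 2 ng of each, heat-denatured, on Pico chips to catch truncated products.

Validate and optimise in week one, then run all twelve together. To confirm an absolute percentage, send aliquots for Fragment Analyzer analysis with a suitably long ladder.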